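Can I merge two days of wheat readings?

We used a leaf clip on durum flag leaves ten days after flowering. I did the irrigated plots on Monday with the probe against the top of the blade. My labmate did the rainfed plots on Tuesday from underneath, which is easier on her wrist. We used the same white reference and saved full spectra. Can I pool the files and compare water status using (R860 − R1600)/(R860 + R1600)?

Your labmate measured from underneath, so face is confounded with irrigation. The underside generally returns more light at 860 nm and less at 1600 nm, inflating your rainfed values and possibly hiding stress. That is probably structure or composition at work, since the strong water bands make the top look wetter. Fit PROSPECT to your spectra and compare equivalent water thickness instead. It seems unaffected by face, on limited evidence, so scan some leaves on both sides in each regime and run paired tests on both measures before merging.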